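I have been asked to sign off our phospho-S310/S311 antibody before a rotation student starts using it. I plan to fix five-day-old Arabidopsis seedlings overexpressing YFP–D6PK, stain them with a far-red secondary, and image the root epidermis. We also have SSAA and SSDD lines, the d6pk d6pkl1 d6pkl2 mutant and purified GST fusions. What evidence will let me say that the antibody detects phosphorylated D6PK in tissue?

My positive control needs the most thought. The bright YFP at the plasma membrane is tempting, but this antibody leaves untreated wild type unstained there. It stains the protein internalized after brefeldin A (BFA), so I need that treatment before I fix anything.

I will put wild type into 10 µM BFA for 30 minutes and run a solvent control beside it. I expect clear internal staining, with the far-red and YFP correlation going from moderate to strong. The triple mutant gets identical BFA treatment and should gain no cytosolic signal.

SSDD cannot be my negative, since the antibody binds it and stains it at the membrane. That tells me only that detection works.

For phosphate dependence, I will blot the three GST fusions plus λ-phosphatase-treated wild type. The wild-type fusion comes out of E. coli already phosphorylated, so phosphatase should strongly weaken its band. SSDD should bind and SSAA should not.

If the blot, treated wild type and treated mutant behave this way, I will sign off, blank wild-type membranes included.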